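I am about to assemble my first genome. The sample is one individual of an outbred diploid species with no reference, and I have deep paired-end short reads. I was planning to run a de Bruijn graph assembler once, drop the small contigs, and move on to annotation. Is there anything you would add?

Try several adjacent settings, and judge each assembly by mapping your reads back onto it. After removing duplicates, measure depth and divide called SNPs by assembled length. Compare both with what the raw k-mer spectrum predicts. Low values with surplus length signal alleles represented separately, while locally high values suggest merged copies. Annotate a contiguous assembly that fits the predictions.

A lone run is risky because one slightly different parameter can splinter a heterozygous genome, making it perhaps half again too long yet incomplete. Your size filter would disguise that failure.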